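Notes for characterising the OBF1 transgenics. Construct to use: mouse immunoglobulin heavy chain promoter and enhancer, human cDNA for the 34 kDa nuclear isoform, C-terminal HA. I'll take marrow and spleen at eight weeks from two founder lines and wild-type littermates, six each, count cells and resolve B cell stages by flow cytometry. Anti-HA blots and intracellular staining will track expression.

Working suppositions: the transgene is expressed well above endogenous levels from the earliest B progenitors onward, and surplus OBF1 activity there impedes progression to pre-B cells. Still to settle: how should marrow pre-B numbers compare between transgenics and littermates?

The size of the pre-B pool depends on entry from the pro-B stage, proliferation, and loss through maturation or death. Under the stated suppositions, surplus OBF1 is present before the transition and reduces entry. The pool should therefore shrink unless the transgenic protein is inactive or later expansion makes up the deficit.

The HA tag deserves consideration because the activation domain of OBF1 lies towards the C terminus, and anti-HA detection establishes expression without establishing activity. However, HA adds only nine residues, activation domains are generally flexible and tolerant of short extensions, and the region contacting Oct factors and DNA is N-terminal. With expression well above endogenous levels, the tag would have to remove most activity to erase the surplus, which is unlikely. Human OBF1 is also closely conserved with the mouse protein, and the 34 kDa nuclear isoform is the appropriate one for a transcriptional effect.

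Compensation is the other possibility, since cells that pass the pre-B receptor checkpoint divide several times. That burst is limited, however, and the cells continue to express the heavy chain-driven transgene. Expansion of cells with lower expression could soften the deficit but is unlikely to restore a continuously renewed compartment.

Transgenics should thus have fewer marrow pre-B cells than their littermates, in absolute numbers per femur and probably as a share of B-lineage cells. Earlier progenitors should be relatively preserved or accumulate, lowering the ratio of pre-B cells to their precursors, and immature marrow and splenic B cells are likely to be reduced too. Both founder lines should show the same direction of change, with severity probably following expression. The size of the reduction cannot be derived from the suppositions.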